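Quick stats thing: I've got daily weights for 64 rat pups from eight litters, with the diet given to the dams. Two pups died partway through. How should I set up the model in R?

Use a linear mixed model with random effects for litter and pup. Diet was given to the dams, so your real sample size for that comparison is eight litters.

With one row per pup per day, and day centred on an age of interest, I'd start here:

```r
library(lmerTest)
m <- lmer(log(weight) ~ diet * (day_c + I(day_c^2)) + sex +
          (1 + day_c | litter) + (1 + day_c | pup_id), data = d)
anova(m, ddf = "Kenward-Roger")
```

Give every pup a unique ID, and install pbkrtest for the Kenward-Roger tests. The diet by day terms test whether growth differs, and emmeans gives contrasts at chosen ages. If the fit is singular, drop the random correlations first, keeping the litter slope if possible. Plot residuals against day, and switch to a spline if curvature remains, or to nlme with corAR1 if successive residuals are strongly correlated.

Keep the two dead pups' weights up to death, since the model handles incomplete series. Report the deaths by diet and refit without those pups, particularly if they were failing beforehand.

As a check, calculate each litter's mean weight gain and compare diets with a t-test on those eight values. If the mixed model looks far more convincing, suspect its random effects.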